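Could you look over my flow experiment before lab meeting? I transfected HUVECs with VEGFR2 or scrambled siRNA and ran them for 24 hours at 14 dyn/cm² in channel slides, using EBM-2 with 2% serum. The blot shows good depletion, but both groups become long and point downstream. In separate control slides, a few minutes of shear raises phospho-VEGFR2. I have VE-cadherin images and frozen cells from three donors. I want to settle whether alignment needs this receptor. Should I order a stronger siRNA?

Change the flow medium first. In EBM-2 with 2% serum, HUVECs can align and elongate normally after VEGFR2 knockdown, whereas the same knockdown impairs both responses in M199. Another siRNA in your present medium could simply repeat the negative result. Your phosphorylation blot shows that shear activates the receptor, which also happens where alignment does not need it.

Here is the plan I would follow.

1. Prepare scrambled, VEGFR2 and Tie-2 knockdown cells from each donor, and confirm depletion. Tie-2 is required in both media, so it shows whether your assay can detect a defect.
2. Seed on fibronectin at 100,000 cells/cm² and grow for 48 hours. EGM-2 is fine for this stage.
3. Four hours before flow, move half the channels into M199 and half into EBM-2, each with 2% serum and antibiotics. The dependence in M199 appears with or without growth supplements, so you can leave them out.
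4. Run every group at 15 dyn/cm² for 24 hours. Check coverage, because Tie-2 knockdown cells may detach slightly in low-serum M199.
5. Stain VE-cadherin and fit ellipses to more than 500 cells from at least five fields per channel. For each channel, report elongation as major axis divided by minor axis, along with separate parallel and perpendicular fractions.
6. Test the interaction between medium and knockdown, accounting for donor, and use the effect sizes to plan further replicates.

If VEGFR2 depletion impairs the response only in M199, report a requirement that depends on the medium. If Tie-2 depletion has no effect, troubleshoot before interpreting any negative result.

The evidence for this medium effect is limited and its mechanism is unknown, so your paired comparison is a necessary check. Adding VEGF to EBM-2 is not an established substitute for it.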